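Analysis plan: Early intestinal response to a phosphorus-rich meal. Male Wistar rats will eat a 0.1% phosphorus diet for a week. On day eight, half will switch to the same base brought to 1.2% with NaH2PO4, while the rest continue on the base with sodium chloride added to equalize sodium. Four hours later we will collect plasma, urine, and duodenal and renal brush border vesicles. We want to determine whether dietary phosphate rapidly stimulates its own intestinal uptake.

The proposed contrast cannot isolate phosphate. The supplement also delivers roughly 280 mmol of acid per kilogram, which sodium chloride does not supply.

We will therefore add a high-phosphate arm formulated for pH 7.2, starting from 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. We will measure all diets in identical water slurries and adjust until this blend and the low-phosphate diet agree. Sodium and potassium will be balanced across arms. Urine pH and blood bicarbonate will reveal any remaining difference in acid load.

Feeding and sampling times will be identical. We will calculate phosphorus eaten on the switch day, since appetite may differ, and check for lower renal uptake and higher urinary phosphate.

The primary contrast will be duodenal uptake on the blend versus low phosphate. A rise with both high-phosphate diets will support phosphate, whereas a rise with NaH2PO4 alone will implicate the formulation. Evidence that acidity explains such rises is limited and mixed, so we retain the acidic arm to test it. Conclusions will exclude paracellular absorption.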